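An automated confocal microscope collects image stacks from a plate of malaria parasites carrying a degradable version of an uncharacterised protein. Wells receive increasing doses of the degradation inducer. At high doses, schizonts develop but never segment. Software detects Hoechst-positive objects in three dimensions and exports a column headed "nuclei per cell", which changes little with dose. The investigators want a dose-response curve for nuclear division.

Suppose a cell has N nuclei, averaging k separated chromosome sets each. Hoechst reveals DNA, so the software counts F = N × k. After segmentation, k = 1. Before it, chromosomes separate within intact envelopes, so failure of the last division can halve N while doubling k, leaving F unchanged at any resolution.

N therefore needs its own estimate. Count nuclei on matched Giemsa smears, relabel F "Hoechst foci", and plot each against dose alongside untreated controls. Falling N with steady F suggests failed division. This reading is little tested, and Giemsa can merge neighbours, so confirm it by imaging the envelope.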